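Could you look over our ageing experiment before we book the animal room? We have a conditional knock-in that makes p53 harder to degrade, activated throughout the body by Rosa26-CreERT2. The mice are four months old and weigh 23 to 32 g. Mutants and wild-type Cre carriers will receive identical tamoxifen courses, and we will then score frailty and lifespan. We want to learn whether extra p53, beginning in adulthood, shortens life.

The customary induction is tamoxifen in oil injected into the abdomen, but here it could create early deaths that you would blame on the allele. A gut accumulating p53 may be badly injured by a procedure that normal gut tolerates. Your controls would stay well and give no warning.

Put subcutaneous delivery on your protocol instead. From a 20 mg/mL stock, inject 150 µL on day 1 and 100 µL on days 2 to 4, moving between sites on the back and watching for leaks.

Start with a few animals per genotype, because the evidence is limited to E3-dead MDM2 and your allele may differ. Weigh them daily and collect intestine 5 and 10 days after the first dose. Recombination can be comparable by either route, but verify it by allele-specific PCR and p53 staining so that good health cannot reflect failed induction. Should mutants decline early, compare both routes at equal dose and recombination before reporting shortened life.

In the lifespan cohort, measure switching again at necropsy, since unswitched cells can take over.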